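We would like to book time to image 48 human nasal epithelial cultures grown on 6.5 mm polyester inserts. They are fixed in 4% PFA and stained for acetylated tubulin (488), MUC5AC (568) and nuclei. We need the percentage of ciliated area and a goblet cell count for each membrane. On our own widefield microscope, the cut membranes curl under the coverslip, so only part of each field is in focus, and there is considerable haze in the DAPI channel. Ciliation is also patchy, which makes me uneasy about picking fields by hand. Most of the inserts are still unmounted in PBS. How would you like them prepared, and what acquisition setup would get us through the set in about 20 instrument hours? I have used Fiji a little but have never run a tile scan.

I would mount the membranes flat and tile each one completely on a spinning disk confocal, which removes field selection and much of the haze. Keep them in PBS at 4°C until we have tested two.

1. Add a far-red nuclear stain such as DRAQ5 (5 µM, 20 minutes), because polyester autofluoresces in the DAPI channel.
2. Cut just inside the rim with a fresh scalpel, as leftover rim prevents flattening. Nick the edges if they still curl.
3. Mount cells up in ProLong Gold under a #1.5 coverslip. Cure for 24 hours in the dark under a light weight, then seal.
4. Start with a 10x/0.45 objective, 10% overlap and a focus map. Expect roughly 35 to 50 tiles, each with about 10 planes at 4 µm spacing.
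5. Keep exposures constant and aim for 20 minutes per membrane, leaving four hours for setup and repeats. We can save the scan as a template at your first session.

In Fiji, stitch and maximum-project the apical planes, excluding edges and tears. Measure ciliated area with one threshold that excludes dimmer cytoplasmic tubulin. Count goblet cells using watershed and Analyze Particles, checking several regions by hand, since secreted mucus inflates counts.

If goblet cells merge at 10x, or only a point scanner is available, use an automated grid of about 20 fields at 20x and report cells per mm².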